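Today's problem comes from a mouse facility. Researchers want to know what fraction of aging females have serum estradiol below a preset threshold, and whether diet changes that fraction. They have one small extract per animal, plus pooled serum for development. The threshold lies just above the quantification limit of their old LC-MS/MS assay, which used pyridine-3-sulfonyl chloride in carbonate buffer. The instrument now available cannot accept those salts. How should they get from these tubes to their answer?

They can classify every mouse only if the new assay still reaches the threshold, and that depends heavily on the replacement base. They should choose quinuclidine in acetonitrile, which gives about as much derivative as carbonate.

Why pass over the familiar catalyst, 4-dimethylaminopyridine? With this reagent, DMAP leaves you around two-fifths of the product. With dansyl chloride you would keep nearer two-thirds. If noise is unchanged, two-fifths of the signal means a limit roughly two and a half times higher. A mouse reported as unquantifiable might then lie on either side of the threshold, and an isotopic standard cannot tell you which. DMAP does work with the activated aryl fluoride MPDNP-F, so decide reagent by reagent.

Begin with the pooled serum. First, add the sulfonyl chloride and the solution of quinuclidine free base to dried extracts. Allow enough base to neutralize the HCl produced, and one more equivalent if your reagent comes as a hydrochloride.

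Second, try 60 °C for 15 minutes. Those are dansylation conditions, so they need confirming here.

Third, vary base concentration and time in replicate spiked extracts until the signal stops rising.

Fourth, react the same quantity of estradiol in carbonate, and put both sets through identical desalting. A plateau can occur at poor conversion, and the evidence for quinuclidine is slim.

Fifth, calculate 100 × (quinuclidine product area)/(carbonate product area), aiming for about 100%. Use absolute areas, because internal standard ratios cancel the loss. To demonstrate complete conversion, you would also measure leftover estradiol.

Sixth, infuse preformed derivative after the column while injecting a reaction blank to reveal suppression. Divert the early base to waste, and establish the quantification limit in matrix.

Once that limit is below the threshold, run the individual extracts, count the animals under the threshold, and compare the proportions between diets.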